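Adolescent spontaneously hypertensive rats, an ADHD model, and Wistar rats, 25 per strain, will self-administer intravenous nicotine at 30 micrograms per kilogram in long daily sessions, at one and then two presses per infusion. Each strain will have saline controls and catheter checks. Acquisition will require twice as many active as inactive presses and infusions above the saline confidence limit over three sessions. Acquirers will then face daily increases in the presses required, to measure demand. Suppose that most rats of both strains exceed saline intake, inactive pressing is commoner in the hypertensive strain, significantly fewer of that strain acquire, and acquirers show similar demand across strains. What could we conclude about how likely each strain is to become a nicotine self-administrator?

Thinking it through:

Most rats of both strains exceed saline intake, yet fewer hypertensive rats acquire, so the gap probably arises largely from the other requirement, the two-to-one lever ratio. Before following that, I should consider whether failed catheters or a generally higher pressing rate could distort intake. Catheter checks address the first, and each strain's own saline group allows for its baseline activity, so neither troubles me much.

The ratio has no such allowance, and spontaneously hypertensive rats are hyperactive. Suppose a rat makes 40 presses for nicotine and adds 10 aimless presses to each lever. It scores 50 to 10 and passes. Another makes the same 40 presses for nicotine but adds 50 to each lever, scores 90 to 50 and fails. Their preference for the active lever is identical in absolute terms. To pass, a rat's directed presses must at least equal its background presses per lever, so the more active strain faces a higher bar. The extra inactive pressing is just what would produce this.

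Could I then count every rat above saline as a self-administrator? That goes too far, because nicotine can stimulate movement, and indiscriminate pressing earns infusions too. I still need evidence that the pressing is directed at the drug lever.

Similar demand doesn't settle the matter either. It was measured only in rats that passed the ratio, which may have removed a large, particularly active part of one strain. It describes those selected animals and says little about the excluded ones.

My reading is that fewer hypertensive rats met this definition, but we cannot conclude that they are less likely to become nicotine self-administrators, or that the strains are equal. I think the risk of misclassification is substantial. I would reanalyze all rats with working catheters, comparing active minus inactive presses against their own strain's saline controls, and run the demand test regardless of lever ratio. A deficit that persisted on those measures would justify claiming lower susceptibility.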